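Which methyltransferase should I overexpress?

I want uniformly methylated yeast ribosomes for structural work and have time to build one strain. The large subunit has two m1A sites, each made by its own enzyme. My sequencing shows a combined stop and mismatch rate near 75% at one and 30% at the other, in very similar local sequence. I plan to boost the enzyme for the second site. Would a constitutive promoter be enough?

Best answer: Before choosing a promoter, find out whether that site needs filling. Reverse transcriptase can put the correct T opposite m1A, hiding it to different degrees even in similar sequence contexts. Your 30% site might already be the fuller one, and short matching standards cannot reliably tell you. This effect has not been widely characterised, so check directly. Isolate a fragment around each site from the RNA you sequenced and run nucleoside LC-MS with a labelled standard. Multiply m1A/A by the fragment's adenosine count, then target whichever site actually falls short.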